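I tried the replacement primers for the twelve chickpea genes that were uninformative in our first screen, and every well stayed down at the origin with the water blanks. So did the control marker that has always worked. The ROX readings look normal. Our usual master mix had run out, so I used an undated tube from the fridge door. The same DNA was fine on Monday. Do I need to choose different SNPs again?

No, keep those SNPs. Your reliable control failed too, so the new primers haven't had a fair test, and the undated master mix is the likely culprit. ROX is a passive dye and can read normally even when the enzyme is dead.

1. Check the run log against Monday's, including the hot-start activation, cycling and dye channels. A wrong program or read setting is the next most likely cause, and the latter only needs a reread (below 40 °C for KASP).
2. Get or borrow an in-date aliquot of your usual mix. The fridge tube could also be a different chemistry that cannot report your assays.
3. Run the control marker on three or four of Monday's DNAs and two water blanks, with fresh and suspect mix side by side. If only the fresh mix works, discard the old tube.
4. If both fail, remake the control assay mix and DNA dilutions with fresh water and try another cycler. If both work, suspect a setup slip, such as omitted primers or DNA.
5. Once the control clusters, repeat the twelve assays on the parents or a few diverse lines before committing a full plate.

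Only choose another SNP if an assay then fails again or proves monomorphic. When the new mix arrives, freeze it in small, dated aliquots away from light.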